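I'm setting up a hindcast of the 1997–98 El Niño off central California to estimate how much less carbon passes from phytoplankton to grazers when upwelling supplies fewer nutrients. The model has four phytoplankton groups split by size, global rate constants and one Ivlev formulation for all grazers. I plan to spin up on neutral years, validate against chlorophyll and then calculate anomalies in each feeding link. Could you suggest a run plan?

Validate the neutral years against observed coastal biomass for each group before calculating anomalies. A baseline with hardly any diatoms cannot show a large loss of diatom-fed production, and chlorophyll won't reliably warn you. A size-structured model of your region has just this shortage whenever its grazers share a low-prey refuge, Ivlev included.

Keep your formulation if diatoms look realistic. Otherwise, proceed as follows.

1. Set T = 0.012·V^0.27 mmol C/m³ for each grazer, using its volume V in µm³. This feeding threshold gives that model a diatom-dominated coast, which raising a uniform one fails to do.
2. Calculate available food as X = max(F − T, 0), where F sums prey weighted by preference.
3. Multiply maximum grazing by X/(X + k)·(1 − exp(−ΛX)) in place of the old saturation and refuge factors. Keep the half-saturation constant k and use Λ = 1 m³/mmol C.
4. Repeat the baseline with no other edits, since your code may respond differently. Compare diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and grazer sizes with the original and with surveys.

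Expect mostly nano- and microzooplankton. If diatoms return and the remaining measures are adequate for the links you need, run the El Niño years with the new thresholds.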